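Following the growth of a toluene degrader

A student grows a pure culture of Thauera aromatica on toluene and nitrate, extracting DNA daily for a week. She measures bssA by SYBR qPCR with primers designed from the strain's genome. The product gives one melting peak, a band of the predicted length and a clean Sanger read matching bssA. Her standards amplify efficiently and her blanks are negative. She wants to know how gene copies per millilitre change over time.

She can use the standard curve in the ordinary way. A band and a Sanger read can conceal inflated counts when broad primers amplify many unrelated genes from environmental DNA, and such assays need deep sequencing and uncontaminated comparison samples. Here the template is one known genome with primers made to match it, so her checks are sufficient. She should multiply copies per reaction by any dilution factor and by the ratio of extract volume to template volume, divide by the millilitres of culture extracted, and plot the results against time.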